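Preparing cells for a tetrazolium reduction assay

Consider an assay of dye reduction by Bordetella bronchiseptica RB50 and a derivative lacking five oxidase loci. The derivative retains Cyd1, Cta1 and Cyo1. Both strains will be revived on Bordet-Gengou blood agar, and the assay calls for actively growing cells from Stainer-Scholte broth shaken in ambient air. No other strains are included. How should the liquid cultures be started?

Most workers would pick colonies from the blood plates straight into broth, and here that is the right choice. Direct transfer becomes unreliable when Cta1 is the only cytochrome oxidase a strain has left. Such a strain can fail to start unless it is first passaged on Stainer-Scholte agar, and any strains being compared with it are given the same passage to match their histories.

This derivative still has Cyd1 and Cyo1, either of which supports growth in the broth with ordinary handling. The number of deleted loci is therefore no reason to add a plate, and there is no Cta1-only strain in the assay whose handling must be matched.

Incubate the blood plates at 37°C until colonies can be picked, usually about 48 hours for wild type. Grow starters in supplemented Stainer-Scholte broth for 18 hours at 37°C, dilute to an OD600 of 0.1, and shake until both cultures reach the density chosen for the assay. Inoculate both starters directly from the blood agar.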